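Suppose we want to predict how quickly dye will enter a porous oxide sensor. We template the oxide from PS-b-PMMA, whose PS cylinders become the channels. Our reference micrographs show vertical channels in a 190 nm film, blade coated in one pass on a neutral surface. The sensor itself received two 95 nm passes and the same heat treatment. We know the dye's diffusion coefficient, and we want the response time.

A block copolymer film can remember how it was coated. Each layer seems to form domains before the boundary heals, and their orientation can withstand prolonged heating. These channels could therefore lie horizontally, making the thick reference misleading.

Anneal one 95 nm coat to get a working prediction. Because that guide is only qualitative, section the actual sensor to see how its layers joined. Estimate the time as roughly thickness squared divided by the diffusion coefficient only if channels run straight down from the surface. Buried horizontal channels may barely fill.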